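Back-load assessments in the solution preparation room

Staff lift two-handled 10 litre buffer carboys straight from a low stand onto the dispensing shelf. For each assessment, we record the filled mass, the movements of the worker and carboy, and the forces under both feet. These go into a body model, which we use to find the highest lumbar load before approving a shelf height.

1. Quarter each lift and flag peaks in the first and last quarters. Mass-based hand forces ignore surface support, tending to exaggerate peaks, by up to about 25%, and shift them towards pickup or placement.
2. Confirm that the maximum vertical pelvis residual, the model's artificial balancing force, stays below 5% of peak net external force. Whole-lift averages can conceal failures.
3. Before approving a height, rerun with measured handle forces replacing the carboy's mass. Evidence varies between laboratories, so check the difference here.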